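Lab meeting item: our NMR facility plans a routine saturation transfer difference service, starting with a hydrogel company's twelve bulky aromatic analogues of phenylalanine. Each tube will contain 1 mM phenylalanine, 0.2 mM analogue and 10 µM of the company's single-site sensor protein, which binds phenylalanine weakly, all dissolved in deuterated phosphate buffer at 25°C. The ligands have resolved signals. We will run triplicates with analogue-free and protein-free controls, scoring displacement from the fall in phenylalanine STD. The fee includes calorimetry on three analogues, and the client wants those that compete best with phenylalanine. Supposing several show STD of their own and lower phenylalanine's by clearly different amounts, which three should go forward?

We have two possible rankings, by each analogue's own STD or by the fall in phenylalanine's. An analogue's own signal depends on exchange rate and binding geometry as well as occupancy, so a tight binder that leaves slowly may show almost none. Phenylalanine is the same reporter at the same concentration in every tube, so its signal should track how much of the single site it retains.

That assumes nothing else changes its STD, and the best reason for doubt is the chemistry. Bulky aromatic phenylalanine derivatives from a hydrogel company may self-assemble, even in a clear solution. Assemblies tumble slowly, take up saturation and pass it to exchanging molecules. They could give an analogue its own STD, recruit phenylalanine and mask displacement, or adsorb the protein and mimic it. However, exchanging assemblies would also give STD without protein, and we already have protein-free controls. Those tubes reveal direct irradiation of ligand signals too, and their reference spectra would show the broadening or lost intensity of substantial aggregation. This failure is therefore unlikely to pass unnoticed through the planned service.

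Could we be depleting a ligand? With 10 µM protein, at most 5% of an analogue and 1% of the phenylalanine can be bound, so free concentrations stay comparable. Resolved signals dispose of overlap. Very strong competitors could all drive the reporter to zero and become indistinguishable, but we are supposing clearly different reductions, with triplicates to establish the scatter. Weak phenylalanine binding suits STD, and with one site, competition is the natural explanation for a protein-dependent decrease. Calorimetry will then supply the affinities independently.

With the planned controls read as usual, there is little risk that the displacement ranking misleads us. We send forward the three analogues that give the largest fractional fall in phenylalanine STD, whatever the size of their own signals.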